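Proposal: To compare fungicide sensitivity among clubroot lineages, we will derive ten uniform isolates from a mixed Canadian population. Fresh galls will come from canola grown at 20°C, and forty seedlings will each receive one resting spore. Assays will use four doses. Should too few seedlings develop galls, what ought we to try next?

Review: The design buys uniformity by using the smallest possible inoculum. Yet a large inoculum can be almost as uniform if it all grew from a few founders in one sealed space.

The host cell appears to offer this, probably because a single genotype dominates its thousands of spores. Assuming that they must be mixed would commit you to more rounds of single spores, with success typically below 15%.

I would turn to whole cells, which infect most pots and usually give nearly pure isolates. Digest five-week galls for 90 minutes in 1% cellulase and 0.5% pectolyase. Wash intact single cells until no loose spores remain, break each with beads in 100 µL of water, and inoculate three six-day-old seedlings. An occasional isolate stays mixed, so sequence each beside the parent at 40× or more. Those with about 1% mixed SNPs or less are suitable for your dose series and for resistance tests.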